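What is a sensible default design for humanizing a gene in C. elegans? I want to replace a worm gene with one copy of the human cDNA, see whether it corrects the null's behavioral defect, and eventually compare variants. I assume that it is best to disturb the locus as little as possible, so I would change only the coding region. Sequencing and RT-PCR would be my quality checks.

Use a layout with a record of rescue, and show that your reference sequence works in it before making variants. A cDNA between the native promoter and 3′ UTR can pass both your checks and still act like a deletion, even though the protein can at least partly substitute. This is known for PTEN replacing daf-18, in salt chemotaxis and tap responses, so other genes need checking.

1. Keep the native promoter, then add GFP::T2A, the in-frame human coding sequence with a stop codon, and the unc-54 3′ UTR. Downstream, place a loxP-flanked cassette with neomycin resistance and pharyngeal GFP, and do not excise it. Take the whole set, since the decisive part is unknown. The native UTR remains the right choice when its regulation is essential or is your subject.

2. Target the cut just after the start codon, with arms of about 500 bp on either side of the worm reading frame. Reuse that guide and those arms, without the human gene, to make your null.

3. Compare reference, null and wild type on one day. For salt chemotaxis, set up an overnight gradient from a 50 mM NaCl plug and run 100–200 adults per plate for 40 minutes. Score (salt count − control count)/(salt count + control count), with plates as replicates.

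4. If the verified, transcribed reference fails, overexpress it from an extrachromosomal array in the relevant tissue of that null. Rescue there makes reworking the knock-in's expression worthwhile, though one copy may still fall short. Without array rescue, check protein expression and then consider editing conserved residues in the worm gene.

5. After clear knock-in rescue, compare variants with the reference in exactly the same layout. Include a known inactive variant, which should look like the null if rescue requires activity.

For now, build only the reference and its matched null.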